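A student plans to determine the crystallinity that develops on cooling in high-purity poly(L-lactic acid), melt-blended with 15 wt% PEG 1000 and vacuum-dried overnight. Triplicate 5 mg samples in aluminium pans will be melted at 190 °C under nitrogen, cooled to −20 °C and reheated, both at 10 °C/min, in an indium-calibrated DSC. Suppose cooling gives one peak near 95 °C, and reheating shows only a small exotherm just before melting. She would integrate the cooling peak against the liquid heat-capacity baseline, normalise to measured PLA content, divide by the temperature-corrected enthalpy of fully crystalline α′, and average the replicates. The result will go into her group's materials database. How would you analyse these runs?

The calculation needs both the heat released and the right enthalpy per gram of crystal, so I would consider them separately. The heat measurement looks sound. Drying and nitrogen limit degradation, and 190 °C should melt the PLA crystals. PEG 1000 crystallises far below 95 °C, so it will not contribute to that peak. Using the cooling run avoids reorganisation during reheating, and the absence of ordinary cold crystallisation suggests that little was left to crystallise. The liquid baseline, temperature correction and normalisation to PLA content are appropriate when applied consistently.

The less secure step is assigning the crystals to α′. In neat PLLA, crystallisation near 95 °C followed by a small exotherm before melting would make that quite convincing. However, 15% PEG lowers the glass transition and increases chain mobility, which can let the more ordered α form grow at lower temperatures. This blend could therefore contain mostly α, or a mixture, while still giving a single cooling peak.

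The small exotherm does not settle the matter. It is compatible with α′ converting to α, but a minority of α′ could produce it, as could melting and recrystallisation of imperfect α crystals. The distinction matters because the enthalpy of α is roughly a quarter to a third higher at the same temperature. A true crystallinity of 40% could be recorded as roughly 50%, with excellent agreement between replicates and a perfect indium calibration.

I would keep her integration and add one check before the database entry: wide-angle X-ray scattering on a sample given the same DSC cooling, without reheating. She should use the temperature-corrected enthalpy for the form found, or report the measured heat and a crystallinity range bounded by both forms if it is mixed. I am unsure which form will dominate, but fairly confident that assuming pure α′ risks a meaningful overestimate.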